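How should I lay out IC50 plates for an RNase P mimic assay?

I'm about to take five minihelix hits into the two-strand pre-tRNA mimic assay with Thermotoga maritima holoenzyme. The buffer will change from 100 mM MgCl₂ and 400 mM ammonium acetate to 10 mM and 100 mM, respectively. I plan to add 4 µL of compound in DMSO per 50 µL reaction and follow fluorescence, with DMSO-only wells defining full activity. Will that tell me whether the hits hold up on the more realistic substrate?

Add wells with no solvent at all, and run them before you make the stocks. Your layout gives 8% DMSO. That is fine for the minihelix in your old buffer, where activity is undiminished up to 30%, but experience with the mimic in your new buffer is that about 2% is the most it will take. Your DMSO-only wells would read as 100% by definition, however much activity the solvent had removed.

Here is the pilot to run.

1. Using the mimic and the new buffer, set up three wells without solvent, three with 8% DMSO and three with 10% PEG 200. Leave out the inhibitors.

2. For each of those conditions, also read intact substrate and completely cleaved substrate. Solvents can change brightness, so raw slopes can mislead.

3. Subtract the intact reading from each time point, and divide by the gap between the two standards. The initial slope of the result is your rate.

4. Make sure that the wells without solvent show convincing cleavage, then compare the other two rates with theirs.

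If DMSO keeps pace, use your original layout. If it is reliably slower, you have solvent inhibition, although the pilot won't tell you why. Don't bank on topping up Mg²⁺ or salt. The notion that DMSO upsets folding or binding when there are fewer ions is untested, and the sensitivity could instead come with the substrate.

The practical way out is to dissolve the compounds in PEG 200. People get dose-response curves with this mimic that way, but that experience doesn't include a direct rate comparison with DMSO or plain buffer, so look at your own PEG wells and check that all five hits dissolve. If either test fails, titrate DMSO down and make more concentrated stocks. If both pass, put a total of 5 µL of PEG 200 in each 50 µL reaction, normalize to PEG-only wells, and reserve a few solvent-free wells on each plate.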